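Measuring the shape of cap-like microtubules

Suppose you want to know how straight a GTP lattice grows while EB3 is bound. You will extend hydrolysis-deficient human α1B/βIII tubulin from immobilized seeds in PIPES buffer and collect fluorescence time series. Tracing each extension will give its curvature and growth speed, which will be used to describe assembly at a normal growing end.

A quick measurement on αE254Q alone would credit the cap with bends that belong to the mutant. Conservative as the substitution is, it grows more curved than wild type with EB3, and roughly 1.5 times as fast.

1. Combine αE254Q and αE254N on ice for final concentrations of 2 µM and 8 µM, respectively. This ratio gives essentially normal straightness, growth and nucleation.

2. Measure both stock concentrations and pipette carefully, since the lattice takes up the mutants roughly as supplied. Above 30% Q, curved, discontinuous growth returns.

3. Do not leave Q out. N alone is slow and binds EB3 in segments, which as little as 5–10% Q removes.

4. Add 1 mM GTP to support assembly and 40 nM fluorescent EB3 to show decoration, then flow the solution over warm seeds.

5. Trace only the new extensions, because the seeds are a different material. Calculate curvature as the change in tangent angle per unit length.

6. Record the curvatures and speeds as those of the 20:80 cap mimic.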